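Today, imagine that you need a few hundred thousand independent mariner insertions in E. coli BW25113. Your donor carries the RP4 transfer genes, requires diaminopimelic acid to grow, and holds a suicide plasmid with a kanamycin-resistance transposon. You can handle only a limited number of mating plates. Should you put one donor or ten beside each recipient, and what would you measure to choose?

Ten sounds better, because more recipients meet a donor. But the transfer machinery harms cells that cannot block repeated mating. We call this lethal zygosis. At 10:1 you recover far fewer recipient colonies than at 1:1, and you can get fewer mutants too. Despite the name, death is only the likely fate, and some cells may be arrested.

Natural RP4 protects its new host with an entry exclusion gene, trbK. Your plasmid lacks it, so your first and most important step is to supply it. Clone it inside the transposon behind the constitutive promoter BBa_J23108. Design its ribosome-binding site for 50,000 arbitrary units with the De Novo DNA calculator. Remember that your mutants keep the gene, so it could change their fitness or get in the way of another RP4 mating.

Second, mate on LB agar, supplemented for your donor, for 5 hours at 30°C. As this setup is new to you, try both vectors at both ratios, and include recipients with no donor. Keep the starting recipients and the time identical.

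Third, plate without diaminopimelic acid to remove donors. Plates without kanamycin count all recipients, and plates with it count edited ones. Convert both to cells per mating. At 10:1, expect about thirty times as many edited cells with trbK. Their fraction among survivors will fall, so choosing by fraction would make you discard the better vector. Sequence the pool to count unique insertions, because two colonies can descend from one event.

Finally, choose. If both vectors yield equally well, keep the standard one. If both do badly, you cannot tell crowding from failed protection or failed delivery, so reduce the donors and check delivery, trbK expression and recipient defences against incoming DNA. If trbK raises the yield, build your library with it at the best ratio, staying within the established range of up to 10:1.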